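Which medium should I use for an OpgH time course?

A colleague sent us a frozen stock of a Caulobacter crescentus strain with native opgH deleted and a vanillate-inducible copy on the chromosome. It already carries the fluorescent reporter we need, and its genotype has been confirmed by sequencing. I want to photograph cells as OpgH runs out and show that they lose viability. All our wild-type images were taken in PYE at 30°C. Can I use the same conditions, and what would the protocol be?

Wash the vanillate out thoroughly before starting the clock, because leftover inducer delays depletion. PYE is fine for the whole experiment.

The medium becomes a concern when you build this strain or introduce another construct into it. Those procedures can fail in PYE, possibly because of its low osmolarity, and belong in M2G with inducer. Your strain is verified and already has its reporter, so you have no transformation or selection to do. An established strain grows like wild type in PYE with vanillate.

1. Streak the stock on PYE with 0.5 mM vanillate and incubate at 30°C until colonies form.
2. Inoculate the same liquid medium from one colony, and dilute as needed to have an exponential culture on the day. Grow wild type alongside it.
3. Pellet the cells gently and wash them three times in PYE without vanillate.
4. Split the washed suspension between two flasks, and restore 0.5 mM vanillate to one. This gives you an induced control that has had identical handling.
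5. Image both at the start and then hourly for about seven hours, diluting with the matching warm medium if they become dense. Expect bulges near the stalked pole at around five hours without inducer. The control should keep its normal shape.
6. For viability, spot tenfold dilutions of the washed cells on PYE plates with and without vanillate, and read them after two to three days. Growth should depend on the inducer.
7. Repeat from separate colonies on other days.

If the uninduced cells still look normal well past five hours, check your washes first and then restart from the frozen stock. Moving this experiment to M2G would delay the bulging and make it harder to compare with your existing images.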